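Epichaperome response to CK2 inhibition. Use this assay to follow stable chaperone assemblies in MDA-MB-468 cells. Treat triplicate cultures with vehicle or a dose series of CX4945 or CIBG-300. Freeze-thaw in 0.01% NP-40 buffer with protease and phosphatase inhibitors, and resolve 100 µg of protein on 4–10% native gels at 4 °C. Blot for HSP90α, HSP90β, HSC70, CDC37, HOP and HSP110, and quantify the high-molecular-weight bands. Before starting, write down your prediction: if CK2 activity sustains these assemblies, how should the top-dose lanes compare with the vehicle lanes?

Your blot reports how much of each chaperone remains in slowly migrating complexes after lysis and electrophoresis. Ordinary chaperone interactions are mostly transient and tend to come apart during the run, whereas epichaperomes persist. Cold handling and very little detergent suit that distinction, and the phosphatase inhibitors help preserve the phosphorylation state at harvest. If CK2 were irrelevant to assembly, the upper bands should look much the same in vehicle and treated lanes.

Those bands could also fade because the cells contain less chaperone or are dying at the top dose. These proteins are abundant and generally long-lived, and equal protein loading compensates for reduced cell numbers, so a large loss across all six would require substantial damage. That is an unlikely explanation for a graded decline in largely intact cultures. A denaturing blot of the same lysates will distinguish disassembly from protein loss.

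Another consideration is that CX4945 inhibits some other kinases. However, it competes with ATP, whereas the peptide inhibitor interferes with CK2 phosphorylation largely by binding substrate sites. The same off-target effect from both is unlikely, so their agreement would point to CK2. Losing a few phosphates could also alter native mobility through charge alone, but that should shift a large complex only slightly, without removing its signal across several antibodies.

I would write down that the top dose of either inhibitor will give weaker high-molecular-weight bands than vehicle for HSP90α, HSP90β, HSC70, CDC37, HOP and HSP110, with intermediate doses falling between. The decreases need not be complete or equal across proteins. Total levels should stay roughly constant, and faster-migrating forms, including the ordinary HSP90 dimer, should persist or increase.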